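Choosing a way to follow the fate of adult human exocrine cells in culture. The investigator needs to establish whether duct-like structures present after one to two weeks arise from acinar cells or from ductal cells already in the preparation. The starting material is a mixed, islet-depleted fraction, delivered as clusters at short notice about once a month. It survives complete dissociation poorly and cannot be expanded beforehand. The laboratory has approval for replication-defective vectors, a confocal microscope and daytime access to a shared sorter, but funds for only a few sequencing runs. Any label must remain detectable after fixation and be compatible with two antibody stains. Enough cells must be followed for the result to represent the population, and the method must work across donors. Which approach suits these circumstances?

I would use genetic lineage tracing on intact clusters with two adenoviruses, one expressing Cre from an acinar promoter such as amylase, the other carrying a constitutive lox-stop-lox GFP reporter. The label persists after acinar genes switch off, and frozen stocks suit unpredictable deliveries.

Transduce on arrival, overnight at 4°C in serum-free medium, then wash and culture at 37°C. Amylase promoter activity fades quickly in warm culture, and cold preserves it while still allowing transduction, so more cells are labelled, though still a minority. Try an MOI of 50 to 200 per virus on the first donor, with a 37°C infection alongside to confirm the gain, then keep conditions fixed for at least three more. Fix at days 3, 7 and 14, stain for CK19 plus amylase or SOX9, and score several hundred GFP cells per sample by confocal microscopy.

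The conclusion depends on starting specificity, so confirm that the earliest green cells are acinar and CK19 negative. Include reporter alone for leakiness and CMV-Cre to show which cells are accessible. Adenovirus favours cluster surfaces and dilutes with division, so unlabelled structures need not be ductal in origin. If proliferation is substantial, use a lentiviral reporter, applied at 37°C because the cold step does not suit lentivirus.

Fluorescent UEA-1 lectin is a good independent check, and the fallback if transduction is poor. It labels acinar cells broadly, although it fades and its specificity needs checking in each donor. Sorting beforehand requires the dissociation this tissue tolerates badly, and sequencing alone only infers ancestry, so save those runs for characterising traced cells.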